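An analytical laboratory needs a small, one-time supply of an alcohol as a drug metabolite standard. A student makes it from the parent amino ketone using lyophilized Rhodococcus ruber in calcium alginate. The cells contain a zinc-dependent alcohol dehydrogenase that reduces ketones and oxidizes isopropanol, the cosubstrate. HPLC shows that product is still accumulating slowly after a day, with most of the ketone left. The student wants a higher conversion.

**Which routine choice deserves another look?**

The student should try zinc as the gelling ion. Calcium seems a harmless default, yet with Candida parapsilosis, which also has a zinc reductase, it can leave considerably more sluggish ketone unconverted, including amine-bearing ones. The cause is unknown and transfer to Rhodococcus is untested, so a calcium control is essential.

**How should the comparison be made?**

Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C. Once it cools, add 4 g dry cells in 20 mL water and stir for one hour. Divide the slurry between chilled 2% w/v zinc chloride and calcium chloride baths, dripping 1.5–2 mm beads. After 12 hours, rinse three times in 50 mM Tris, pH 7.5. Shake at 30 °C with 10 mM ketone and 4% v/v isopropanol, using 0.3 g beads per mL of 25 mM Tris, pH 7.0. Measure conversion at 2, 4, 8 and 24 hours, and confirm enantiomeric excess.

**Why doesn't toxicity settle the choice?**

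An enzyme that recycles its own NADH from isopropanol may not need living cells. Zinc's known drawback with the yeast is poor durability over repeated cycles, and this standard is made only once.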